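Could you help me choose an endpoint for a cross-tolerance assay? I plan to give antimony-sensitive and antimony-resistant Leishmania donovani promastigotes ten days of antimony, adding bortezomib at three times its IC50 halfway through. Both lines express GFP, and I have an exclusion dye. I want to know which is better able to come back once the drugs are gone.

The usual endpoint, viability relative to each line's antimony-only control, can rank these lines backwards. Sensitive cultures score well but mostly fail to regrow within three weeks, while resistant cultures look nearly dead and return.

Wash independent cultures of both lines, including controls, into drug-free medium and inspect weekly for motile promastigotes. If the sensitive survivors are merely delayed, stopping early would mistake them for dead, so hold negatives for six to eight weeks. Make your endpoint the fraction of cultures regrown by day 21, with later recoveries reported separately.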